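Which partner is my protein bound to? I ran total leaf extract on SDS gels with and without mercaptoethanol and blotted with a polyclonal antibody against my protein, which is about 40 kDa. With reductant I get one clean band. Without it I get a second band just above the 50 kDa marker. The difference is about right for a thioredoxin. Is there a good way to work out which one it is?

**Best answer:** Suspect the Rubisco large subunit (RbcL) first. It dominates leaf extracts, runs at 50–55 kDa, and can give more nonspecific antibody signal when reductant is omitted. Your clean reduced lane therefore cannot vouch for the other lane. The arithmetic is little help, since any 35–45 kDa protein plus a thioredoxin lands near RbcL.

Stain the membrane for total protein and overlay your signal. If the band matches RbcL in position and shape, treat it as background for now.

The best test is to run a knockout extract beside yours, **both without reductant**. A band that persists in the knockout is off-target. If you have no knockout, try preimmune serum, an unrelated antibody and secondary antibody alone on unreduced lanes, or deplete Rubisco. Also check whether your monomer weakens when the upper band appears. No loss favors background, although different forms can transfer unequally.

Evidence for this effect is limited, and a real complex could comigrate, so test your own antibody. Look for partners once you know the band contains your protein.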